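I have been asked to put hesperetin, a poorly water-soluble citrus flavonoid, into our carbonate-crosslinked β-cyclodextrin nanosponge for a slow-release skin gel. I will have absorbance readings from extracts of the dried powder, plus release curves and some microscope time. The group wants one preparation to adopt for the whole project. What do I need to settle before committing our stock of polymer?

My instinct is to stir in water and freeze-dry the supernatant. With naringenin in carbonate or citrate hydroxypropyl-β-cyclodextrin networks, though, that gives about a tenth of the loading from an ethanol soak and filtration. Recovery could explain much of that, and my drug and polymer are different, so I need a fair comparison.

First I will wet a pinch of polymer with ethanol, since the pyromellitic ester network turns sticky and unusable in it. If mine stays workable, I will soak one portion in ethanolic hesperetin and stir another in water, with the excess solid drug inside a dialysis bag so that it cannot end up in the product. Both will run until loading stops rising. Above all, I must collect all the polymer from both in the same way.

Then I will calculate 100 × drug mass / carrier mass and look for crystals and burst release, which suggest loosely held drug. If water does as well, I will keep water and collect all the polymer. If ethanol wins without those signs, I will adopt ethanol.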